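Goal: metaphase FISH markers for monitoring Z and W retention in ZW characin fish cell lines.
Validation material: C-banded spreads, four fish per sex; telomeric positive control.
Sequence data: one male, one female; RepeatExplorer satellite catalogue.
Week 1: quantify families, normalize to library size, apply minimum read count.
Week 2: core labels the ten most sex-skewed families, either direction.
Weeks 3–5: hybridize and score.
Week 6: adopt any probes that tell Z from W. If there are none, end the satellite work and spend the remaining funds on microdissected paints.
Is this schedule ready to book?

With one fish sequenced per sex, a skewed family may reflect individual variation in array size rather than sex linkage. That could put autosomal repeats in the panel, but it is unlikely to produce a false success. A probe must distinguish chromosomes identified by C-banding in four fish of each sex, which an autosomal polymorphism would not do.

An empty result in week 6 is harder to interpret. General hybridization failure would be revealed by the telomeric control, and the read threshold removes the worst sampling noise. Neither shows that the right ten families were chosen. Extreme ratios arise readily among modest families whose copy number differs between individuals, and a family can pass a read threshold while being too sparse or dispersed to see on a metaphase chromosome. Such families could fill much of the list.

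Meanwhile, useful markers can have almost no skew. A satellite confined to Z is expected to be only twice as abundant in the male. A major family with a conspicuous W block may have its ratio diluted by autosomal copies. A family present in equal amounts on Z and W, but at different positions, has a ratio of one and could still identify both chromosomes. That last pattern would be especially valuable for monitoring retention, since a W-only signal says nothing about whether Z remains. The ranking measures total abundance, while FISH distinguishes chromosomes by the position and size of blocks.

Ten failures could therefore occur even with good markers in the catalogue. A strongly amplified W satellite may well turn up, but if it does not, the stopping rule commits the remaining money to a more demanding method before the brightest candidates have been tried.

Book the schedule with one change: in week 2, also label the five or so most abundant families not already selected, regardless of skew, and score their positions in the same hybridization period. Adopt whichever probes or combinations identify Z and W, and move to paints if this broader panel fails.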